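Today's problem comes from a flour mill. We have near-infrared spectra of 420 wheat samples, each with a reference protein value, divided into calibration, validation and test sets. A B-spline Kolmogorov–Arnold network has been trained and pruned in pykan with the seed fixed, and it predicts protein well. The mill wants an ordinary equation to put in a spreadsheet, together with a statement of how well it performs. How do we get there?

You will be tempted to convert once and write down the seed. But conversion picks an elementary function for every edge and fits its constants, and this appears to magnify floating-point differences. The network's score can repeat to six decimals while identical reruns give a good equation one time and a useless one the next. So we have to test conversion itself.

First, give it a fair start. Pass the entire calibration set through the pruned network just before converting, because pykan works from its latest cached activations, which may be one mini-batch. Then refit all constants together for about 200 steps with the sparsity penalty off. This can help, but failures remain possible.

Now for the step that matters most. Run about ten seeds, and repeat at least three of them about six times each, in one process and in fresh ones. Include your worst seed and the one you intend to deliver, since one seed's stability says nothing certain about another's. Check that the network repeats, which pins the remaining spread on conversion. Save each equation at once, because you may never get it back.

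Next, on validation samples, record network accuracy, the printed equation's accuracy, term count and fidelity. With equation predictions e and network predictions n, fidelity is 1 − Σ(e − n)²/Σ(n − mean(n))². It tells a bad copy from a bad model. Count anything below roughly 0.5 as a failure. That cutoff rests on little evidence and catches only disasters, so look at accuracy too.

Choose your equation, and only then open the test set. Report its coefficients, seed and test score with the median, range and failure count, separately within and between seeds.

Finally, since the mill wants a formula, also train with Chebyshev, power or Gaussian radial edges, chosen by cross-validation. Seed before initialising weights, scale inputs to [−1, 1] by training ranges, and clip and flag anything outside. That network is already an equation, though possibly a longer one.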